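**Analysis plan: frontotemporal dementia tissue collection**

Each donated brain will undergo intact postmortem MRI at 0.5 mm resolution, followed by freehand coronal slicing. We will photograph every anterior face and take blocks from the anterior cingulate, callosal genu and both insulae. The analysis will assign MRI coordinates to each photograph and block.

**Rationale.** We will register every photograph separately to each hemisphere. Handling changes the fissure's width and probably shears the hemispheres anteroposteriorly. The resulting depth discontinuity cannot be captured by a smooth bilateral model, and it lies beside our cingulate and callosal blocks.

**Preparation.** We will draw left and right 3D MRI masks and downsample grayscale photographs to 0.5 mm. Modality independent neighborhood descriptors will encode each pixel's similarity to its eight neighbors. A bounded, gradient-free optimizer will minimize the summed Euclidean distance between photograph and resampled MRI descriptors.

**Fitting.** Each mask will pass through four stages.

1. We will search rigid poses over about 20 mm of depth and 30° around each axis, refining the best from coarse to fine resolution.
2. We will estimate a 3D affine transformation.
3. We will estimate in-plane displacements at about 32 evenly spaced control points, interpolated with Gaussian radial basis functions.
4. We will optimize all three components jointly, so that depth changes can replace spurious in-plane corrections. Because displacement can approach 7 mm, a 3 mm bound would truncate it. We will initially allow 8 mm.

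**Merging.** The final mapping will be T(x) = w(x)T_left(x) + (1 − w(x))T_right(x), avoiding a seam through medial blocks. The weight will decline smoothly from one to zero across the midline, over a width chosen for callosal alignment and absence of folding.

**Quality control.** We will overlay photographed gray-white boundaries on MRI after every stage and inspect both sides and the midline after merging. Mismatched anatomical patterns will prompt a new depth search. Jacobians showing much more than 10% local expansion or shrinkage will prompt review. Blending has only visual support and our weighting is untested, so we will report independent landmark errors.

**Histology.** Sections originate beneath the face, so we will refine them directly against MRI within about 2 mm of depth. Refinement will be linear, because featureless tissue encourages excessive warping.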